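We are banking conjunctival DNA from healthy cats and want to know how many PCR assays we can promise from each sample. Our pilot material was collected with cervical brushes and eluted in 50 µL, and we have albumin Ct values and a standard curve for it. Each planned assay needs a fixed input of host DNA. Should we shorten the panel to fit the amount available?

The number of assays is recovered DNA divided by input per assay, so first consider what sets recovery:

DNA recovered = cells contacted × fraction detached × fraction retained × DNA per cell × fraction released and extracted.

A stiff brush mainly improves detachment, and losses in the other terms can outweigh that. In healthy cats' eyes, a small flocked swab gives around fivefold more host DNA, possibly through better fit and release. Budgeting from brush samples could therefore shrink your panel needlessly.

The evidence is narrow, so measure your own multiplier. Randomise swab and brush to opposite eyes of uninfected cats without inflammation, process both identically, and quantify albumin in duplicate.

At threshold, starting copies × (1 + E)^Ct is constant, where E is the efficiency from your standard curve. It follows that swab yield divided by brush yield is (1 + E)^ΔCt, with ΔCt being brush minus swab, averaged across cats. With perfect doubling, two cycles means four times the DNA. Multiply your pilot yields by your ratio, then size the panel, allowing for poorer samples and pipetting volumes.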